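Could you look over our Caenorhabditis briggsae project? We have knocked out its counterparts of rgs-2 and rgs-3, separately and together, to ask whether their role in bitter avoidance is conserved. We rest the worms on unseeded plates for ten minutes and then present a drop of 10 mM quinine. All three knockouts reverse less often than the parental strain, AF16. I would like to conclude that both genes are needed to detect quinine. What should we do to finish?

Find out whether a longer wait reverses the phenotype. In C. elegans, the single mutants turn from poor responders into hypersensitive ones by roughly 30 minutes off food, while the double needs 45 to 60. Simply moving your test to 30 minutes could therefore still misclassify the double. The evidence is narrow, and your species may keep a different schedule.

1. Assay all three knockouts and AF16 at 10, 30, 45 and 60 minutes, using separate, staggered groups.
2. Present buffer, 1 mM and 10 mM quinine, after checking that these doses are weak and strong for AF16. Score reversal within four seconds in at least 40 worms per condition over three days.
3. Subtract the AF16 fraction at the same dose and time, because the control can drift too.
4. Compare whole curves and test for a genotype-by-time interaction. Extend the series if any curve is still rising, then confirm informative times with new worms.

Recovery plus hypersensitivity to the weak dose would point toward excess signaling, which calcium imaging could test.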